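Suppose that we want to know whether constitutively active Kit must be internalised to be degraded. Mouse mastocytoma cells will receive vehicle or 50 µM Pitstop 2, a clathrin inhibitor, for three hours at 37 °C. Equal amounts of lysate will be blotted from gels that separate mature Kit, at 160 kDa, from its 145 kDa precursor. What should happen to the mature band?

Confusion with newly made precursor is the usual concern, but these gels separate the two forms.

The weaker point is that inhibiting one means of entry is being equated with inhibiting entry. Wherever a function has a stand-in, it can outlast the removal of a real contributor. Thus silencing a single neuron type can spare odour learning in nematodes although wider silencing nearly erases it, probably because the remaining neurons fill in.

Clathrin's stand-in appears to be raft-dependent uptake, which happens to destroy Kit faster. The mature band may therefore weaken within three hours, tempting us to conclude that Kit is degraded without ever leaving the surface.

Pitstop 2 alone cannot be trusted to retain Kit, although the loss is not seen in every laboratory and must be measured locally. Add two conditions: the raft disruptor filipin at 1 µg/mL, and filipin together with 50 µM Pitstop 2 for the full three hours. Filipin alone should change little, while the combination should rescue the band. Count Kit as retained only when the mature band is preserved against a loading control and staining places the receptor at the plasma membrane.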